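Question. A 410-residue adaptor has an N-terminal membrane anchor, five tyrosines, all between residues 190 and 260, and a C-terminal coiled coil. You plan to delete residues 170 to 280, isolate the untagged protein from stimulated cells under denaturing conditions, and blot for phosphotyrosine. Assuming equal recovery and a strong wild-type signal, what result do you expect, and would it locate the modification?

Model answer. A property is being assigned to a long stretch because it disappears when that stretch is removed. This can mislead when the property belongs to an adjacent segment that the deletion disables. Mapping an activity therefore normally calls for small tiled deletions, fragments and same-length replacements.

That error requires a surviving segment capable of carrying the property. Here the property is phosphate attached to tyrosine, and neither flank contains a tyrosine. Whatever happens to the flanks, they cannot have carried the wild-type signal.

Expect no phosphotyrosine signal from the mutant. Run the two proteins side by side as planned, and conclude that the phosphorylated tyrosines lie within residues 170 to 280.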